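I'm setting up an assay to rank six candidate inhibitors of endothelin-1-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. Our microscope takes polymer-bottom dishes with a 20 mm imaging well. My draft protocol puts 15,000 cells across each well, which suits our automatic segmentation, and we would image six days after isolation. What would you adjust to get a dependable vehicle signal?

Your layout starts below 50 cells/mm², which may leave no entry to inhibit. On glass, widely spaced fibroblasts acquire myofibroblast features, their angiotensin II release peak shrinks, and entry can vanish. Staying above roughly 300 cells/mm² preserves both signals. The evidence is slim and does not cover your polymer or agonist, so include a pilot.

1. Grow the fresh non-myocyte fraction in a flask for 24 hours, removing unattached material after the first two.
2. Harvest it and deposit 10,000 cells in 10 µL on each dry well. Check that the footprint stays within 6 mm, because treated polymer may let liquid spread.
3. Allow one to two hours for attachment without drying, then slowly add 1–2 mL of medium.
4. Give the cells at least a final day in serum-free medium with 0.01% bovine serum albumin.
5. Measure small regions inside central cells, even if this means abandoning automatic outlines.

Before using any compounds, compare vehicle responses and α-smooth muscle actin staining across several densities. Then hold density and culture age constant throughout the screen.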